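What I do to a living system in order to see it can change it, and if I do it to every sample, my baseline changes too. Two things in my reading share that pattern, though no mechanism.

Fly anatomists reveal neurons with genetic driver lines, and a line can apparently truncate the branches it marks, perhaps by harming the cells. Examining more brains reproduces the error. It takes an independent line, or electron microscopy, to establish the true shape.

Retinal physiologists record from anaesthetized mice, and urethane shifts the oscillation of a degenerating retina to a lower, tidier peak. Nobody knows why. The distortion shows up on comparison with another anaesthetic or with isolated retina.

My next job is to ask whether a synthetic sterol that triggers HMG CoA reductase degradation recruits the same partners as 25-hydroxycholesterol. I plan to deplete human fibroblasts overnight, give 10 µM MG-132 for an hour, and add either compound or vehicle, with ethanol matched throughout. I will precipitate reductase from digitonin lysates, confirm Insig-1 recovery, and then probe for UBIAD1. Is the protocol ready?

Written out, it has no dish that escapes the drug I'm using for convenience. MG-132 is my single driver line, or my urethane, and a strong Insig-1 band would reassure me just as a tidy peak does. The analogies give no direction, but the modest evidence on reductase does: the inhibitor preserves bait and increases bound Insig-1, yet cuts bound UBIAD1. Moderate recruitment could slip below detection, and I would announce that the synthetic sterol works differently.

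I don't need a substitute drug, because timing can protect the bait. I'll remove MG-132, deplete for 16 hours, and use 1 µg/ml 25-hydroxycholesterol for 45 minutes as my reference, requiring both partners to rise relative to precipitated reductase. The synthetic compound gets its own inhibitor-free time course, with extra dishes if the bait runs low. Should I later get a negative under MG-132, I'll repeat it alongside uninhibited cells before believing it.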